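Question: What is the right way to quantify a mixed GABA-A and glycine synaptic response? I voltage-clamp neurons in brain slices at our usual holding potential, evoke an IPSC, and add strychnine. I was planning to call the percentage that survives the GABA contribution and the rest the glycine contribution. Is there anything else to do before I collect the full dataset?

Best answer: That percentage could make a substantial input look negligible. These currents can reverse 10–15 mV apart, up to roughly 30 mV negative to predicted ECl, so one may have hardly any driving force.

In each neuron, measure current-voltage curves before and during strychnine, confirming the remainder with gabazine. Correct for junction potential and series resistance, then subtract to get glycine. At a common voltage, divide GABA's slope by the sum of both slopes.

Reports of this gap conflict, so check your reversals. If they match, your percentage works.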